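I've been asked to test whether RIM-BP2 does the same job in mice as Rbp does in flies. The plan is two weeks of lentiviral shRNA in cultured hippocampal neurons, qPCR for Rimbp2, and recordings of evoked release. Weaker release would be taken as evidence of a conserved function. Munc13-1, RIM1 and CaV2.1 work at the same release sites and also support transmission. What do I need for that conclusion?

I should start with what the fly knockdown actually removes. In larval motor neurons, Rbp RNAi brings down cac and Rim mRNA, along with roughly half the unc-13 message and two-thirds of the Unc-13A at active zones. So a matching mouse phenotype could reflect missing partners. I can't assume my cultures will lose them, or that they will keep them.

I'll add Unc13a, Rims1, Cacna1a and an unrelated gene to the qPCR, correct for efficiency, and normalize to two stable references. Sister cultures will get a control hairpin or, as a yardstick, one against Unc13a. I need enough separate preparations to catch a 30–50% loss, and I'll only write "preserved" where the interval excludes a drop that matters. I'll also stain all three proteins within Bassoon puncta.

If one falls, be it through coupled regulation or a quirk of my hairpin, I'll report a combined perturbation. Putting that partner back might then tell me its share. I'll order the primers and antibodies now and hold the conservation claim until those measurements are in.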